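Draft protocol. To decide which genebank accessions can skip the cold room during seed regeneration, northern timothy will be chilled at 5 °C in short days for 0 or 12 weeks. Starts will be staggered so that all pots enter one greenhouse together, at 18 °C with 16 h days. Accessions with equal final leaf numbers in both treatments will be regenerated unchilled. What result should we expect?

Comments. Seasonal differences in greenhouse light would be the obvious objection, but the shared entry date deals with that.

The weaker point is that a decision about flowering rests on a substitute measurement developed in another crop. A substitute that responds poorly in its new setting makes a real effect look like none.

Here, expect many accessions to give similar counts in both treatments, including some that need cold. Even timothy that never flowers can have few leaves, possibly because growth stalls or moves into side tillers. You would exempt those accessions and harvest little or no seed.

Flat leaf counts cannot show that timothy is indifferent to cold, so revise as follows.

1. Record heading dates and the proportion heading for about 100 days, listing plants that never head.
2. Score tillers as vegetative, elongating or generative, keeping main and side tillers separate. Dissect doubtful apices.
3. Exempt only accessions that head equally quickly and completely without cold.
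4. Write the photoperiod on each exemption, since northern types can flower unchilled at 20 h yet require cold at 16 h.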